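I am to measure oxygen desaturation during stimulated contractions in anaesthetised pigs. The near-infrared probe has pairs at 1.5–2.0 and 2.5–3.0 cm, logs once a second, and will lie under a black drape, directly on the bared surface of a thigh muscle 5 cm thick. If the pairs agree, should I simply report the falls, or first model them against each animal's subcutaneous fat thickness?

I would be letting two overlapping views vouch for each other, and anything that distorts both would escape that comparison. Through intact skin, this would bother me. Slope methods cancel a thin absorber like pigment, but a few millimetres of fat lie within both sampled volumes and probably shrink both falls alike. I would then need to relate falls to thickness and compare total hemoglobin between pairs.

For that to happen, though, the light has to cross the fat. Mine enters and leaves through bare muscle, which is deep enough to contain both sampled volumes. A thickness model would adjust for tissue that I am not measuring. I'll take the first route, calculating saturation for each pair and reporting the falls as they stand.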